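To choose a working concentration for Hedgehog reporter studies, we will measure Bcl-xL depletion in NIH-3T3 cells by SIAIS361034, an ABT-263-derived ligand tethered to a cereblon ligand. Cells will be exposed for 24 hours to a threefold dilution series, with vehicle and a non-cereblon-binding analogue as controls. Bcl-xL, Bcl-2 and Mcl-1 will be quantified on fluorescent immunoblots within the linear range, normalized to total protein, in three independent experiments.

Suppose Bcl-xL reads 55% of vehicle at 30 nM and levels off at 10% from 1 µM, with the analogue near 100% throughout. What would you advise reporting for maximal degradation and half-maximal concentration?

Report a maximal degradation of about 90% and a half-maximal concentration (DC50) of about 30 nM, in NIH-3T3 cells at 24 hours.

The plateau leaves 10% of the protein, so half of the maximal loss is 45%, which corresponds to the 55% remaining at 30 nM. State that definition, since the concentration leaving exactly 50% would be slightly higher, roughly 40 nM. Fit each experiment with the lower plateau free to vary, and give the mean and spread of the three. Linear-range detection and total-protein normalization make the numbers sound, and the inactive analogue supports dependence on cereblon.

Cereblon ligands can also recruit unintended proteins for degradation. That bears on assigning a later phenotype to Bcl-xL, but these two values describe Bcl-xL abundance, which you measure directly. They would stand even if another protein were lost alongside it.

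For the reporter studies, 1 µM is the lowest concentration giving maximal depletion and is a sensible working choice, with the analogue run at the same concentration.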